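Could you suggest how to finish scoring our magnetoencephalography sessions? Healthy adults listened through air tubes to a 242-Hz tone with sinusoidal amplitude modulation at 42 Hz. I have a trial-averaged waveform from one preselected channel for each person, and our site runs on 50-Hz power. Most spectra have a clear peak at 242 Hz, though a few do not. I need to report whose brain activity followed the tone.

Check 284 Hz before calling anyone negative. Your tone also contains sidebands at 242 ± 42 Hz, and a healthy brain's response may be detectable only at one of those, whether you record magnetically or electrically. Leave out the lower one, since 200 Hz is a power-line harmonic.

For every participant, divide the power at 242 Hz and at 284 Hz by the mean of 20 surrounding bins free of line noise and other responses. Count a response if either ratio tops 4.05, which allows for two tests. Confirm that blocking the tubes removes the peaks.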